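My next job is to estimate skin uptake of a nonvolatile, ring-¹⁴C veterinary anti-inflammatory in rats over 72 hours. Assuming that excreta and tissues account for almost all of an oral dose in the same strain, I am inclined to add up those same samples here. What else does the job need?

I need to measure breath, because any label lost there lowers my sum. In mice, a nonvolatile, ring-labelled compound can yield exhaled CO₂, and oral results set no safe ceiling for skin dosing. For dermally dosed rats, I should treat exhalation as unknown.

I'll start with a few rats at the lowest skin dose for the full 72 hours, passing chamber air through two isopropanol traps, then two of 1 N NaOH, on wet ice. I'll keep trapping in the main study unless that pilot gives near-complete recovery and negligible trapped label compared with the amount absorbed.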